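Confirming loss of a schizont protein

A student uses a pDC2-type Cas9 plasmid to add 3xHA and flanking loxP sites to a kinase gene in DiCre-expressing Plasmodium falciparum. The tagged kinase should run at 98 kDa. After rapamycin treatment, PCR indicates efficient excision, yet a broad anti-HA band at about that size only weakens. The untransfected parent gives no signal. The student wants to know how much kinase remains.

Such blots can arise when 3xHA-tagged Cas9 stays expressed after selection, giving a 168 kDa band and a presumed fragment near 95 kDa. The parent reveals neither. Check the plasmid map. If Cas9 carries HA, run stage-matched parent, DMSO and rapamycin samples beside a line whose only HA protein is that Cas9, confirming its 168 kDa band. Resolve the 90–100 kDa region well, and quantify only the band that both controls lack and excision depletes. Evidence for the fragment is limited, so test each line, and use a kinase-specific antibody if the bands overlap.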